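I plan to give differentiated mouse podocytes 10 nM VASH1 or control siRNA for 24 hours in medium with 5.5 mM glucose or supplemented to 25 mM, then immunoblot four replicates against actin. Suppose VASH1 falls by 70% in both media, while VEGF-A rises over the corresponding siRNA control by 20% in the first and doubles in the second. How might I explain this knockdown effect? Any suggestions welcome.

Lysate blotting against actin works best for proteins retained in cells whose actin content is stable. Your podocytes secrete VEGF-A and remodel actin under stress, so both assumptions deserve a look. Remodelling mostly redistributes actin, however, and its total would have to halve specifically with knockdown to fake your doubling. Retention of VEGF-A is conceivable because VASH1 detyrosinates microtubules, but a large secretion defect after a day's partial knockdown seems less likely than increased production.

The added glucose also raises osmolarity by roughly 7%. Each knockdown has a control in the same medium, so a general osmotic effect cancels. This modest shift would have to amplify the response to VASH1 loss severalfold, which is less plausible than a metabolic effect. Adding 19.5 mM mannitol to the low-glucose medium would confirm glucose specificity.

Your likeliest explanation is that endogenous VASH1 restrains podocyte VEGF-A, and that this brake matters more when high glucose drives its production. Equal knockdown argues against different silencing efficiency, though the result doesn't show that regulation is direct. I would next measure Vegfa mRNA and secreted VEGF-A, and confirm the effect with a second siRNA or an siRNA-resistant VASH1 rescue.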